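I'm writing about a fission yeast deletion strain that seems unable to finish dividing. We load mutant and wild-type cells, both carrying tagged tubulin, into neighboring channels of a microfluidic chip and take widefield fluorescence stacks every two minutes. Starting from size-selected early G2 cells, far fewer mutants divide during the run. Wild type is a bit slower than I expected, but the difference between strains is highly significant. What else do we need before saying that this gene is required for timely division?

Measure division in both strains without filming before you make that claim. Neighboring channels receive the same stress, but the deletion may make that stress more damaging. The resulting gap would return in every run and could easily be highly significant.

1. Compare wild-type timing on the chip with its normal timing in the same medium at the same temperature. A lag points to imaging or handling stress. Normal timing would still leave open that the mutant is unusually sensitive.

2. Divide each synchronized culture between the filmed chip and an unfilmed incubator culture, giving four groups. Match the reporter, medium, size selection and start time. Spread the unfilmed cells sparsely on agar so that each starting cell's fate can be read later. This split matters most.

3. At one fixed time, score the fraction of starting cells that have divided, using a single brightfield inspection. Confirm nuclear segregation with a DNA stain, since a septum can form without it.

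4. Calculate D, the wild-type fraction minus the mutant fraction, for each condition. D(filmed) − D(unfilmed) estimates how much the recording setup adds. Its standard error is approximately √[Σ p(1−p)/n], summed over all four groups, where p is the fraction divided and n is the number scored. Take about two standard errors either side for a 95% interval, and check that independent cultures agree.

5. Credit the deletion with the deficit that remains unfilmed. If that deficit is near zero and its own interval excludes an effect you would care about, report a failure that depends on the recording conditions. A wide interval calls for more data.

6. If the setup is responsible, run both strains on the chip with the excitation off to distinguish light from chip conditions. Then take fewer stacks or correct the flow or temperature, and confirm that division recovers.

For now, write that fewer mutants divided during live imaging, possibly because they tolerate it less well.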